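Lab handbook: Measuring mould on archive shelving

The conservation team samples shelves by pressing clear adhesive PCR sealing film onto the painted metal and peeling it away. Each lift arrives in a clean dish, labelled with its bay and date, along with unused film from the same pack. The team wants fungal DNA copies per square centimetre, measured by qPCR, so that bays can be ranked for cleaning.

A mouldy shelf could be reported as clean if you soak its lift in acetone or ethanol and extract the dried residue, because that route can lose the entire signal. Bead-beat the film itself.

1. Beat and inspect unused film first, because adhesive that sheds clumps can ruin recovery. Bio-Rad Microseal 'B' stays intact.
2. Cut several 3 × 1 cm pieces per lift, since deposits can be patchy.
3. Fold each loosely, with only its edges touching, so beads can reach the spores.
4. Put each into its own PowerSoil Pro bead tube with 800 µL of lysis buffer, so nothing needs detaching beforehand.
5. Break the spores with two sets of three 45-second cycles at 4.5 m/s. Pause 15 seconds between cycles and ice after each set to limit heating.
6. Complete the kit, eluting in about 36 µL to keep the DNA concentrated.

Expect roughly the yield of spores pipetted straight into the tube. Shelf lifts need their own validation, so compare spores dried onto film with equal film-free aliquots, and include film and reagent blanks.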